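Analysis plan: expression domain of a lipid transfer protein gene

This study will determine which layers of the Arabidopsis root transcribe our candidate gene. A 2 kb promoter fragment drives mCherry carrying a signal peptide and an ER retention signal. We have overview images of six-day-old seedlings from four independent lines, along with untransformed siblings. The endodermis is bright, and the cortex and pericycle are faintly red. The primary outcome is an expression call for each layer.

The usual approach would be to call every layer above untransformed background positive and require agreement among lines. That cannot exclude free mCherry, which an ER-targeted construct may also produce and which spreads through plasmodesmata. Every line could show the same misleading halo.

Calls will therefore rest on subcellular localization. We will acquire thin, high-magnification confocal sections through nuclei, with exposure set for the cortex and pericycle. Each layer will be scored as ER (a network and a ring around a dark nucleus), free (filled nucleus and cytoplasm) or spillover (haze ignoring cell boundaries).

Only clear ER signal will count as expression, allowing for inheritance through division. Free signal that fades with distance from the endodermis will be reported as probable movement, with weak expression not excluded. We will apply no intensity cutoff, because the mobile fraction has not been quantified.

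Finally, we will image ER-targeted CFP driven by the same fragment. Loss of the flanking signal at comparable sensitivity will support a domain confined to the endodermis.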